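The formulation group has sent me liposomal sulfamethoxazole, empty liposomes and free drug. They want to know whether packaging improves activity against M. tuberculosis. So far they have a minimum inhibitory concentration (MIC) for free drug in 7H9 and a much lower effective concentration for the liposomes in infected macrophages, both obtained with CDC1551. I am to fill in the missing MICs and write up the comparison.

Their two numbers differ in more than packaging. CDC1551 has a defective MetH methionine synthase and depends on MetE, which vitamin B12 represses. Broth has no B12, but macrophages appear to provide it. With neither enzyme working, folate is thought to become stuck in its methylated form, and even free drug can gain one or two orders of magnitude in potency. I could easily credit that gain to the liposomes.

1. I will confirm the metH truncation in our stock and include MetH-intact H37Rv, plus an existing complemented control if available.

2. I will make 4.7 g/L 7H9 containing 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol.

3. Each strain and preparation gets plain broth, broth with B12, and broth with B12 plus 1 mM L-methionine. I will shield the cyanocobalamin from light and raise it from 1 µM until the MIC levels off.

4. Every condition gets drug-free and empty-liposome wells. B12 itself can starve CDC1551 of methionine, and a failed growth control voids the MIC.

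5. I will test twofold dilutions spanning roughly 0.03–64 µg/mL of drug against about 10,000 washed cells per well, reading with MTT after seven days at 37°C.

6. For each preparation, I will calculate the MIC without B12 divided by the MIC with B12. A large ratio should be confined to CDC1551, and sensitization that remains with methionine argues against mere starvation.

7. I will compare free drug, liposomes and no treatment in macrophages with 10% fetal bovine serum, counting colonies of both strains at 0 and 72 hours.

Evidence for the B12 effect covers few strains, so the free-drug wells must show that it occurs in my medium. The liposomes earn credit only for beating free drug under matched conditions, and any broad claim needs H37Rv to respond too.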